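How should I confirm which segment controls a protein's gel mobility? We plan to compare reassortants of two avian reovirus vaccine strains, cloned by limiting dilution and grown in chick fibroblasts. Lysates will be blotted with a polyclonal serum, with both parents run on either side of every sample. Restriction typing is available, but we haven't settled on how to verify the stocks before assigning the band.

Best answer. Uneven migration across the gel is the familiar worry, but your flanking parents control for it.

Think instead about assigning one genotype to a culture that nobody saw arise from one particle. Extra founders can persist unnoticed when typing covers only scattered sites, and so can mutations between those sites.

On your blot, a hidden parental version could give a doublet that you'd mistake for processing. A substitution could shift the band and point you to the wrong segment. That is unproven for your virus, but dilution-cloned influenza reassortants that look clean by digestion can show both parental versions on ordinary sequencing, and often differ from the parents too.

So verify by sequencing all ten segments from the blotted passage, together with your own parental stocks. Check raw traces for two alleles at several positions, and note amino acid changes. Plaque-purify again, and genotype and blot several subclones. Assign the band when its mobility follows one segment through verified clones from separate crosses.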